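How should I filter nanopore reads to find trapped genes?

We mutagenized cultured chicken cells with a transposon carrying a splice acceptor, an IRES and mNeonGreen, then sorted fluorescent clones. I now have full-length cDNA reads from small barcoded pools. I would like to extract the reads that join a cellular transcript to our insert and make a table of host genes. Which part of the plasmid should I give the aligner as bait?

Most people would use the sequence immediately after the splice acceptor, since the map puts it beside the host exon. However, cells can splice to a cryptic acceptor just before the reporter and remain fluorescent. Those transcripts lack the bait and the IRES, so your filter would discard them however long the reads are.

Use the mNeonGreen coding sequence, which every fluorescence-producing transcript retains. Align in both orientations, allowing for nanopore errors. Then compare each hit with the whole cassette, moving upstream from the reporter until the match stops. Cut away the cassette portion and map what remains to the chicken genome.

Build a consensus for each junction, because individual read errors can shift the apparent boundary. It should fall after a cassette AG and at a host splice donor. Use genomic flanking PCR to confirm that the insertion is downstream and correctly oriented.

How often constructs behave this way is unknown, so tabulate the acceptors used in independent clones. Trust those junctions over IRES-to-reporter coverage ratios, since reverse transcription can stall in structured RNA.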